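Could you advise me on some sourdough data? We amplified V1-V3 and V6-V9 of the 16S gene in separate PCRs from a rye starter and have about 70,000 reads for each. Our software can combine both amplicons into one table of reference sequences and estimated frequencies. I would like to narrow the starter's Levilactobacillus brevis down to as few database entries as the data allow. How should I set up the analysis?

The natural first move is to combine both amplicons and accept that list, expecting extra sequence only to eliminate candidates. But the software fits read counts, assuming that each reference contributes equally wherever it amplifies. If PCR favors your species in V1-V3, the surplus can be assigned to references predicted to amplify only there. Sequencing errors attract near-identical entries too. Combining helps on average, yet a substantial minority of species resolve better from one region.

So reconstruct the whole starter three times with identical settings, using V1-V3 alone, V6-V9 alone, and both.

From each run, collect every group of indistinguishable references classified as L. brevis, including the small groups. Split each group's frequency equally among its members, then rescale these shares to sum to one within the species. With those proportions p, calculate ambiguity = exp(−Σ p ln p), the effective number of candidates.

Report all three values and provisionally use the list with the lowest. Narrowest does not guarantee correct, so check those candidates against both amplicons' reads and, ideally, an isolate's full-length Sanger sequence.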